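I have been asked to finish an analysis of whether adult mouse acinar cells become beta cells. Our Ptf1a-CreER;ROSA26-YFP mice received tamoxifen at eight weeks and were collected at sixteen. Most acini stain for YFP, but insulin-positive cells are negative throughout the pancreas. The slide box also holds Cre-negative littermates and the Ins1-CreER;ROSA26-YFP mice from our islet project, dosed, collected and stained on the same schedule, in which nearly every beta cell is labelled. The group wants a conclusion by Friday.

Could the reporter be hiding descendants? CAG-CAT-EGFP can miss postnatal olfactory neurons while labelling their neighbours under P0-Cre or Wnt1-Cre, although P0-Cre with ROSA26-lacZ labels some. Labs differ on this, so I should check our own material. I would need another reporter if ours had never been shown to recombine at the dosing age and stay expressed in beta cells at collection. But the islet slides show both. I will count as usual and report no detectable acinar contribution to beta cells over these eight weeks.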